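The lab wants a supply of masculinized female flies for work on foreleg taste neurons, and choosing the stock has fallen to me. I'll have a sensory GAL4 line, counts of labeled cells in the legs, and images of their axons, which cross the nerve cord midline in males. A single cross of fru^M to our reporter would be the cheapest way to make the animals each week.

Before committing to the cheap cross, I need to see whether it transforms these cells. It gives fru^M/+ females. Among adult brain Tk-GAL4 neurons, that genotype leaves the labeled set incomplete, while fru^M/fru^4-40 gives the male set. The reason is unknown, and leg neurons may or may not follow suit.

I'll therefore put the deficiency into our reporter stock and raise both kinds of female. Beside them go females without fru^M and males that are +/+, +/fru^4-40 and fru^M/fru^4-40, all labeled alike. I won't narrow the pattern with fru^FLP, because it is itself a fru allele, hypomorphic on the slim evidence of Tk-GAL4 counts in males.

I'll count cells per leg and compare registered axon volumes separately, since the right number needn't mean the right shape. For each feature that differs between the sexes, a match to males in both genotypes lets me keep the cheap cross. If neither matches, I'll look into labeling and doublesex, which remains female. If only fru^M/+ falls short, our weekly cross will use the deficiency.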